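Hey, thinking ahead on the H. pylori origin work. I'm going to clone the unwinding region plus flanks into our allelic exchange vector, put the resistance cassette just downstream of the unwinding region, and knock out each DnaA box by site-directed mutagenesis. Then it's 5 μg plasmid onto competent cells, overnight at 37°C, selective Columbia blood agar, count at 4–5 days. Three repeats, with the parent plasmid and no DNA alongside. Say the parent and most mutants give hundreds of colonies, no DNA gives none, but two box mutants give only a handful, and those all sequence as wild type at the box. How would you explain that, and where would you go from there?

I start from what the plates select for, which is the cassette. A crossover outside the mutated box brings in both cassette and mutation, while a crossover between them brings in the cassette alone. With the two close together, the second event should be uncommon. If the mutation prevents origin function, only those uncommon recombinants survive, giving a handful of colonies that are wild type at the box.

Could those two plasmids simply transform badly? The parent control wouldn't reveal a poor preparation or a newly created site for one of H. pylori's many restriction systems. But poor DNA should reduce colony numbers while leaving most survivors mutant. Restriction at the mutation could selectively remove it, though both changes would have to create recognised sites and be eliminated very efficiently. I think that is unlikely, and a different substitution would settle it.

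The other thing counts can't show me is whether the apparently tolerated mutations actually entered the chromosome. A box far from the cassette could be lost often enough to give plenty of wild-type colonies. Within a compact origin I expect tight linkage, and the two sharp drops support that, but I would sequence several colonies from each before calling those boxes dispensable.

My reading is that the two boxes are essential, or nearly so, for growth under these conditions, most likely because DnaA must bind them to open the origin. The survivors acquired the cassette without the mutation. I would confirm cassette placement by junction PCR, repeat with independent substitutions and keep the plates longer to catch slow growers. Then I would compare wild-type and mutant origins with purified DnaA, using footprinting for binding and P1 nuclease or permanganate probing of supercoiled plasmids for unwinding, to find which step fails.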